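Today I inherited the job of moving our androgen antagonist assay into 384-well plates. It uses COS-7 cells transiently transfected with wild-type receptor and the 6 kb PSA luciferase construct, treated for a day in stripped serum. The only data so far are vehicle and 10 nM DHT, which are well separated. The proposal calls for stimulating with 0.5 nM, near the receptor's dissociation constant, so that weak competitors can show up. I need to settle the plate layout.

My first concern is whether 0.5 nM will leave anything to inhibit. Affinity describes binding, but the promoter strongly affects how much hormone transcription needs. PSA can be bright at 10 nM and barely above vehicle at 1 nM. I could fill every plate with baseline readings.

Not every lab sees such a sharp rise, so I need to test it in our format first. I will run vehicle and 0.1, 0.5, 1, 2, 3, 5, 10, 30 and 100 nM DHT on PSA and on a reporter with two response elements and a TATA box. If low-dose PSA stays flat while its 10 nM wells and the low-dose tandem wells respond, the promoter is the likely reason.

For each reporter, I will fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), with c as dose and n allowed to vary. Then I will choose a dose on the measured rise that separates cleanly from vehicle. For PSA, that probably means several nanomolar. If hormone must stay low, I will screen with the tandem construct and confirm hits on PSA.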